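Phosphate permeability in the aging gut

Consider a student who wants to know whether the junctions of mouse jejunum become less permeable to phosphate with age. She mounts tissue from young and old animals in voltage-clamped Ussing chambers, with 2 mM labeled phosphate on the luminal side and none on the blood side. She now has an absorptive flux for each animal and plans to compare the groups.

Reverse both gradient and tracer in matched tissue from each age group, and check whether the two fluxes agree at zero voltage. Diffusion has no preferred direction. A scarce, saturated carrier, however, can still provide much of the absorption at 2 mM, so declining transport could masquerade as tightening junctions. If absorption exceeds reverse flux, the difference estimates active transport. Compare ages using reverse flux divided by donor concentration, which approximates passive permeability provided secretion and edge damage are small. No general active fraction is established, so measure it at each age.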